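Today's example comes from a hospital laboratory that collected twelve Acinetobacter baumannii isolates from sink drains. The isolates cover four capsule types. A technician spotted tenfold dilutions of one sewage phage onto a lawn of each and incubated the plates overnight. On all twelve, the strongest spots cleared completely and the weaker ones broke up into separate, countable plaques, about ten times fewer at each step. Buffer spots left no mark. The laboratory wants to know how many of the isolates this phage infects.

Before you answer, ask whether a plate can settle the question. With A. baumannii, sometimes it cannot. A phage may leave a lawn untouched, or clear it without ever making plaques, and still multiply on that strain in broth. For those pairs you would passage a small dose in liquid, then titre it on a host where it does plaque.

Now look at what our technician saw. Every isolate gave separate plaques. A plaque starts from one infectious particle and becomes visible only as its progeny infect neighbouring cells, round after round. The counts also fell in step with dilution, as they should. Replication has therefore been shown on all twelve lawns, and three days of passaging would add nothing to that answer.

So we read the plates as usual and report that the phage infects all twelve isolates. For each titre, divide the plaque count by the product of the volume spotted, in millilitres, and the dilution. Divide that by the titre on your reference host if you want the efficiency of plating.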